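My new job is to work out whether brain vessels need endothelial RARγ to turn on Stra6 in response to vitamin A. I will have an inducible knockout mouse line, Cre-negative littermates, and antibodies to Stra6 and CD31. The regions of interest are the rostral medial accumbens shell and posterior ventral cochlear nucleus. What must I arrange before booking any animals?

It is tempting to inject mice already on the rack. But they eat vitamin A-rich chow, and deletion under those conditions takes away only a moderate share of the staining, even after five to seven weeks. Perhaps that is old Stra6 lingering, though this hasn't been shown. Whatever the cause, I would underestimate the receptor's role, because deleting it before vitamin A is supplied nearly abolishes early induction.

So I need fresh pregnancies. Dams will go onto 0 IU/kg at embryonic day 14, and pups will be weaned onto the same feed. I can't compromise at 2,400 IU/kg, which leaves Stra6 strong even when started before birth. Nor do I know that a later start would work, so my animal protocol has to cover deprivation during development.

At four weeks, both genotypes get 2 mg tamoxifen intraperitoneally each day for three days. At five weeks I switch them to 14,000 IU/kg, holding back some of each genotype on the deficient feed. I collect everyone at six weeks. That single week is enough to return wild-type staining to about its fully supplemented level.

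For each mouse I will measure Stra6-positive length as a percentage of CD31-positive length. Refed minus depleted gives induction, which I compare between genotypes. I will score strong and weak staining separately, since the strong class carries the difference and the weak shows no clear one.

I also need spare sections for Stra6 staining combined with in situ hybridisation against the deleted exon. Cre-negative sections will tell me whether the probe reliably labels Stra6-positive vessels. If stained knockout cells still have the exon, I improve deletion. If they don't, I report signal remaining after deletion and name no cause.

My claim will cover induction within a week, leaving maintenance aside. I'll order the two diets and request timed matings.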